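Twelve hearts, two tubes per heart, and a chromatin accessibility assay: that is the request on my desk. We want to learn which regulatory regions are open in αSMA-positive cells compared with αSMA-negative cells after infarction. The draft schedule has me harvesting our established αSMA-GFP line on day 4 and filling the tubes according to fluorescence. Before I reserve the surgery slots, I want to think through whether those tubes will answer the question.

The green tube should be largely what its label says, because most GFP-positive cells in these hearts contain αSMA at day 4. The other tube is my problem. About four in five αSMA-positive cells lack GFP at that stage, so I would be comparing a minority of the positive cells with a mixture containing all the rest.

I could stain the green cells and get a reassuring purity figure, meaning double-positive cells divided by all GFP-positive cells. The figure that exposes the trouble is capture, meaning double-positive cells divided by all αSMA-positive cells. I should expect that to be around one fifth.

What are the missed cells? They might be cells whose GFP has not caught up with their αSMA. They might instead be vascular mural cells that never turn green, in which case the GFP-negative fibroblasts could still make a valid control. I do not want twelve hearts riding on either guess.

Day 10 works both ways, because reporter and protein agree closely in both directions by then. The price is that we will not see the earliest chromatin changes. If those were the aim, I would co-stain a day-4 sample for αSMA and a fibroblast marker, calculate purity and capture among fibroblasts, and keep that date only with both high. Our request is simply for cells with and without the protein, so I can take the later date.

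I will reserve the surgeries for ten days before the sort and arrange uninjured fibroblasts for setting GFP background. On sorting day I will digest the ventricles to a suspension, add 7AAD to exclude dead cells, and collect the green and non-green fractions. I will stain a small portion of the non-green fraction for αSMA. I expect it to be largely negative, and with that result I will submit the day-10 pairs for the chromatin assay.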